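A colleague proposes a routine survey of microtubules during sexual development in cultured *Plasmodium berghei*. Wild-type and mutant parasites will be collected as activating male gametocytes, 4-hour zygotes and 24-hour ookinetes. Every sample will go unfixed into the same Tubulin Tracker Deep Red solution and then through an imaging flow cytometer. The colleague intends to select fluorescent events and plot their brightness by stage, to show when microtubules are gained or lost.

The plan is sound for the gametocytes and zygotes, but the ookinetes need an extra step. Their membrane limits the dye's passage, and intact cells give little or no signal although their microtubules are present. The proposed plot could show a steep loss at maturity that never occurred.

The main revision is a brief treatment with L-α-lysophosphatidylcholine (LysoPC). Make enriched PBS by adding 2 mM HEPES, 2 mM glucose, 0.4 mM sodium bicarbonate and 0.01% BSA. Break up the 24-hour clumps through a 26-gauge needle, incubate for 2 minutes in enriched PBS with 250 µg/mL LysoPC, and wash. Stain for 45 minutes at room temperature in enriched PBS with the tracker at 1:2000 and Cy3-conjugated anti-P25. Transfer the cells to calcium- and magnesium-free Dulbecco's PBS and pass them through 40 µm mesh before acquisition. They should not be assumed fit for later motility assays.

Findings are not uniform across labs, so the first culture should be divided and stained with and without LysoPC, beside an early-stage positive control. Untreated ookinetes that label need no treatment. If neither portion labels, look at the control before changing anything. When the dye works but too few ookinetes stain, it is worth trying a different LysoPC concentration or exposure while keeping an eye on cell shape.

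The analysis also needs changing, because only some treated cells will label. Selecting events by tubulin fluorescence would hide the rest. Zygotes and ookinetes should be selected by P25 and then grouped by shape, with mutants that stay round kept in the count. Brightness partly measures dye access, so comparisons between stages should rest on patterns. Mutants should be handled together with wild type, and an apparent defect needs confirmation by immunofluorescence on fixed cells or by electron microscopy.

The survey should go ahead with early stages stained directly, ookinetes treated first, and the percentage labeled reported for each sample.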